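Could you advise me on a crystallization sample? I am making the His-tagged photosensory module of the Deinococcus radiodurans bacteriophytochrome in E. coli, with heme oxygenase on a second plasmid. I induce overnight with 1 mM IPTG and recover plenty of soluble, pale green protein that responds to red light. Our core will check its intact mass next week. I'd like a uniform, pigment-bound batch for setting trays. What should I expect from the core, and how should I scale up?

Most people would grow more liters under the same conditions, perhaps for longer. That could just give you more empty protein. Strong induction probably makes chains faster than cells make biliverdin, even over days, and a light response needs only some chains to be loaded. Be prepared for a large apo peak with a smaller holo peak about 583 Da above it.

Before scaling up, compare 1 mM with 0.1 mM IPTG. Ask for denaturing LC-MS on both, summed across the elution of both species. Calculate holo/(apo + holo) from the deconvoluted intensities, assuming equal response, and weigh that fraction alongside yield. I am extrapolating from sparse smURFP evidence, and your promoter may need a deeper cut before expression falls.

Then top up the better-loaded batch, since rescue of mostly empty material is less certain. Try the smURFP conditions on an aliquot: 40 µM protein, 400 µM biliverdin, PBS and 10% fetal bovine serum, shaken at 37 °C for 24 hours. Repurify over nickel and confirm that the apo peak has shrunk before setting trays.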